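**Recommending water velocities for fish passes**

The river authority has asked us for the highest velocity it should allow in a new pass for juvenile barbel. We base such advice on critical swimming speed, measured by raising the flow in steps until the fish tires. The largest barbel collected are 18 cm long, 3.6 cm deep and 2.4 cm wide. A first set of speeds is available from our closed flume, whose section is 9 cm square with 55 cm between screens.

These barbel fill up to 8.4% of the section and have only about three body lengths to swim in. Such blockage passes the customary 10% rule, yet can depress critical speed by a fifth or more, leading to a needlessly slow and costly pass. Remeasure before recommending a velocity.

1. **Calculate the largest fish's cross-section.** Use A = π × depth × width/4, here 6.8 cm², because that fish is the most confined.

2. **Size the section for about 2% blockage.** This matters most. The side is √(A/b), so b = 0.02 gives 19 cm after rounding up. Tight sections accelerate water unevenly around the body, and fish restrict their tail beats even when the tail clears the walls. If the pump cannot cope, keep below 5%, which requires 12 cm.

3. **Provide at least four body lengths.** Here that means 72 cm between screens. Fish need space to burst and recover position, and a short section can itself cost a tenth or more.

4. **Do not rescue the old speeds by calculation.** The standard multiplier is 1 + 0.4(L/T)b^1.5, with L the body length and T its maximum thickness. It adds about 7% here, which would leave most of the likely shortfall.

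5. **Validate any compact section against one near 2%.** Use size-matched fish, separate calibrations, and identical increments and fatigue criteria. Two tight sections can agree because both read low.

6. **Film from above.** Tail amplitude that plateaus as frequency climbs, repeated surging and wide individual scatter suggest confinement. Unusually persistent station holding suggests insufficient length.

7. **Base the advice on the roomy section and state its limits.** The sizing figures come from juvenile grass carp and need checking in barbel. The 5% ceiling is unproven, and even 2% may not remove every wall effect.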